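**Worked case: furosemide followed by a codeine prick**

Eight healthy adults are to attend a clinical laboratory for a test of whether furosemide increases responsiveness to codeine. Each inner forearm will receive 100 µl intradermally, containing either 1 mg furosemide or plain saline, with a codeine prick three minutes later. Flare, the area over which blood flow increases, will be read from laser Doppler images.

A flare image includes the response to every injection at that site. In healthy human forearms, 1 mg furosemide by itself gives roughly double saline's area, free of itch or swelling, so a larger final flare cannot establish greater codeine responsiveness. As laboratories obtain different results, first scan both pretreatments without codeine, at baseline and for ten minutes, and subtract saline from drug within individuals. Retain the design if the responses agree. Where they diverge, try running each pretreatment with and without codeine, and look for a difference beyond the drug's own.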